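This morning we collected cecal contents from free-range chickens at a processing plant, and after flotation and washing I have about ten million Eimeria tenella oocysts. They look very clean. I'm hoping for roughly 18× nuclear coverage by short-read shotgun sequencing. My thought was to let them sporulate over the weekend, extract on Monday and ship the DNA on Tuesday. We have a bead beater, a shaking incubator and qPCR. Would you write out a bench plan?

Oocysts come out of the gut surrounded by chicken and bacterial DNA, and a shotgun library samples whatever survives cleaning. Monday's extract could therefore be plentiful yet give almost no parasite reads. Your most valuable change is to wait about five weeks, which can lift nuclear depth by tens of times, probably because foreign DNA decays.

1. Today, suspend the cleaned oocysts in 2% potassium dichromate at about 21°C with agitation.
2. On day three, check for about 90% sporulation.
3. Continue incubating to about day 35, because most of the benefit is still ahead. If pressed, a little over two weeks may give around two-thirds as much coverage. Avoid freezing, which should halt the decay. Organelles are no reason to hurry, since they end up as only about 6% of parasite DNA.
4. Extract a small aliquot weekly and measure parasite nuclear copies per nanogram by qPCR. Go ahead when the value flattens.
5. Wash out the dichromate. Bleaching now is sensible, but don't count on it to replace storage.
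6. Break the oocysts with 0.5 mm glass beads, starting with three 30-second bursts, and extract.
7. Check the yield. A million oocysts hold about 0.5 µg sporulated or 0.12 µg unsporulated, so yours can supply about 5 µg at most. A large excess suggests foreign DNA, whatever the absorbance ratios.
8. Run a shallow pilot, since even aged material can fall far short of theoretical depth. Calculate depth as reads × trimmed length × nuclear mapping fraction ÷ 53 Mb. Without a pilot, budget roughly 30 million reads for 18×.
9. After sequencing, check the mapped fraction and classify the unmapped reads.

Support for this schedule is thin. The mechanism is unconfirmed, and it is unknown how longer storage, refrigeration or rigorous bleaching would compare, so let your qPCR set the final date.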